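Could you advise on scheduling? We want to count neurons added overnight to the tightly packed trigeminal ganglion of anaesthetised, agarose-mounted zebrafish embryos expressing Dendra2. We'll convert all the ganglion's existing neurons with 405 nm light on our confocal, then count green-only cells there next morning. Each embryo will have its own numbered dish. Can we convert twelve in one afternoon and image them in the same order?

Mixing up animals between sessions would be the obvious concern, but numbered dishes settle it. Your plan does resemble a troublesome one, since light aimed into stacked, responsive cells acts all along its path. When only one Dendra2 soma is wanted, 405 nm light marks unwanted cells above and below it.

That problem requires cells in the path that must stay unconverted. You want every existing neuron red, so conversion above and below the focus simply helps.

Go ahead with 405 nm light. Scan through the whole ganglion, confirm that its neurons are all red, and record the time. Book the morning slots in the same order and at the same spacing, so that each embryo gets an equal interval.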